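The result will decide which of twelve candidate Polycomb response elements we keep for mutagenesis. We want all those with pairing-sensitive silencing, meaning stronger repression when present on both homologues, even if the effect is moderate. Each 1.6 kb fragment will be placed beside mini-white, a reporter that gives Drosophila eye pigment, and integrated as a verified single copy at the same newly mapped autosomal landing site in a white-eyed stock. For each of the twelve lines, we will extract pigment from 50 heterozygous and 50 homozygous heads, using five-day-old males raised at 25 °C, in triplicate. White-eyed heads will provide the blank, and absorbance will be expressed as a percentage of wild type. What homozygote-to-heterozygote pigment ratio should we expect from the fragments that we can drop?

Two copies of mini-white should give twice the pigment of one, provided that the copies act independently and pigment tracks expression. Measurement noise should not obscure that. If your pools of 50 heads vary by 10%, triplicates give the ratio an uncertainty of about 8%, or 2.0 give or take 0.16. Age, sex and temperature are matched, the blank removes background, and the wild-type scaling cancels in the ratio.

Saturation could matter more, because pigment levels off as eyes approach full red. A heterozygote at 10% of wild type has room to double, but one at 60% could reach a ratio of only about 1.7 without any silencing. Your absolute readings will at least warn you of that.

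The independence of the copies is harder to judge. Drosophila homologues pair in somatic cells, and regulatory elements on one can stimulate the promoter on the other. Paired mini-white copies can therefore give well over twice the pigment, while a repressive neighbourhood can give less. Suppose your site naturally gives a ratio of four. A fragment that halves expression when paired would then give two, exactly the value you might discard as inactive. Even a baseline of three would disguise a one-third repression. Those shifts are several times your measurement error and as large as the moderate effects you want. Using one landing site makes this influence common to all twelve lines, but does not reveal its size, and you cannot assume that any of your candidates is inactive.

You should therefore expect the dispensable fragments to match the site's own ratio, which could be well above two. I cannot predict that value for a new site, and I am confident that a cutoff of two risks losing real silencers. Put mini-white with a neutral 1.6 kb fragment at the same site, measure both genotypes alongside your candidates, and drop only those whose ratios match or exceed that control's.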